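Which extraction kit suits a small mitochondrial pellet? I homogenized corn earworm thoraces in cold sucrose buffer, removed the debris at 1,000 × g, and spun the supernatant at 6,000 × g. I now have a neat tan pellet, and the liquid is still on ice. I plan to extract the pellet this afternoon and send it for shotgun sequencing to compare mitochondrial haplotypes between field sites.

Calling that pellet your mitochondrial fraction would probably buy you no extra mitochondrial reads. In moth thorax, plenty of nuclear DNA escapes 1,000 × g and lands there, leaving it no better than whole tissue, possibly worse. Whatever kit you use, spin the liquid on ice at 13,000 × g for 10 minutes at 4 °C and extract that pellet instead. The best middle force may differ between species, so try 2,000–8,000 × g, comparing mitochondrial-to-nuclear qPCR ratios in both pellets against unspun homogenate.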